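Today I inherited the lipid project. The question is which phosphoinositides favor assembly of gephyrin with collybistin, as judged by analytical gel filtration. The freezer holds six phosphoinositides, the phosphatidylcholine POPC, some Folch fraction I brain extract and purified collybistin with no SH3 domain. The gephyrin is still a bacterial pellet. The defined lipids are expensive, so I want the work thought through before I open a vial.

The biggest decision comes before any lipid is involved, when I pool gephyrin. Trimers in buffer will not hold collybistin through the column, SH3 deletion notwithstanding, probably because E-domain dimerization is suppressed. Brain extract rescues them, but I have no assurance that a defined lipid will. A screen built on trimers might be blank throughout.

First, I will take two cuts from the preparative column, one near 1.2 MDa for higher oligomers and one near an apparent 315 kDa for trimers.

Second, I will dissolve dried brain extract in buffer with 1% dodecyl maltoside (DDM). I will make the defined micelles likewise, with 10 mol% phosphoinositide in POPC.

Third, I will try both cuts with and without extract. Gephyrin, collybistin and lipid go in at about 17 µM each, sit on ice for 30 minutes and get centrifuged. The Superose 6 buffer is reducing Tris, pH 7.5, with 150 mM NaCl, plus 0.01% DDM whenever micelles are present. I expect a void complex, seemingly above 5 MDa, from either oligomers or extract, and the most from both.

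Fourth, I will screen on the oligomers, with phosphoinositide at about 17 µM and plain POPC as the baseline. PI(4,5)P2, PI(3,4)P2 and PI(3,4,5)P3 should very roughly double the void peak. I expect no gain from PI(4)P, PI(3,5)P2 or PI(3)P, so PI(3)P cannot be my positive control, although collybistin binds it.

Fifth, I will back up peak heights with gels, working out how each protein divides among the void and the two free-protein regions.

Finally, I need controls. Each protein gets a solo run with micelles, because lipids alter collybistin's elution. Neither DDM nor POPC should boost assembly, and dimerization-deficient gephyrin should give none. Receptor-loop binding would argue that my oligomers are folded.

These expectations have little replication behind them, so I will repeat with another preparation. I will claim no mass or stoichiometry from a void peak.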